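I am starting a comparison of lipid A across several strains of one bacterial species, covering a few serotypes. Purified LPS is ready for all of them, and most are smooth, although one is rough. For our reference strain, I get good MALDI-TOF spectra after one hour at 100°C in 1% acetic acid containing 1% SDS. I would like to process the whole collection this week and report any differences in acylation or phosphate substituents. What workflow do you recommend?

Build the week around verifying cleavage in every new strain before you commit the bulk of its LPS. Success with the reference does not guarantee success with its relatives, and a resistant one may take severalfold more reagent and time. Good spectra are no assurance, because uncleaved LPS is nearly invisible to this measurement and the released portion may not represent the whole.

1. Hold back spare LPS and leave up to two days free.
2. Try your current conditions on a small scale, with a strain known to cleave run in parallel.
3. Compare equal loads before and after hydrolysis by silver-stained SDS-PAGE, adding a 1:10 dilution of the starting material. The O-antigen ladder should vanish, and anything fainter than the dilution implies at least about 90% cleavage. Your rough strain has no ladder, so track its intact band or use thin-layer chromatography.
4. For a strain that fails, run a time course at 100°C in 2% acetic acid and 2% SDS, checking hourly aliquots through about four hours. Go to 4% of each only if that is insufficient.
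5. Scale up each strain at its own mildest effective setting. Treating the whole collection harshly for consistency would needlessly degrade lipid A.
6. Confirm each escalated result on independently prepared LPS with a different hydrolysis, such as 1 M (6%) acetic acid for 1.5 to 4 hours at 100°C. The spectra should match.
7. Before attributing a difference to biology, consider whether it is a loss of phosphate (80 Da), aminoarabinose (131 Da) or a fatty acid. Exposing the reference to both ordinary and escalated conditions helps reveal damage common to the two acid methods.
8. State the treatment beside each strain's results.

Resistance is only thinly documented, and neither its frequency nor its cause is settled. An unfamiliar serotype is grounds for caution, but let your own gel decide.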